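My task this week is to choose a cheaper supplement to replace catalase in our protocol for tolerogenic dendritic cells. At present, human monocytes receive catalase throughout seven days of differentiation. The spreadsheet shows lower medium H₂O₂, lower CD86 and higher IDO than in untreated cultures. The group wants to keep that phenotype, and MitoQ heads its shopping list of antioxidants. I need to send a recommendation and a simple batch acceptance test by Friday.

Before choosing a substitute, I need to know which change it must reproduce. Prolonged extracellular scavenging can increase the intracellular oxidant signal, possibly because cells make more oxidant in response. If that drives our phenotype, MitoQ could raise CD86 and lower IDO, undoing what we want. Support for this is still slim, so Friday's recommendation will be a pilot.

I'll split each donor's cells into catalase and untreated arms, each with vehicle, MitoQ or DPI. I'll titrate around 20 nM MitoQ and 10 µM DPI for reduced oxidant signal and preserved viability. Alongside CD86 and IDO, I'll measure medium peroxide with Amplex UltraRed and peroxidase, and calculate the treated/untreated ratio of CellROX medians after subtracting each arm's unstained background.

If the compounds reverse catalase's effect, I'll drop intracellular antioxidants from the shortlist and price other extracellular scavengers. If they reproduce it, MitoQ remains a candidate.

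Batch acceptance should rest on phenotype and viability. Requiring dim CellROX staining could reject the very batches that worked.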